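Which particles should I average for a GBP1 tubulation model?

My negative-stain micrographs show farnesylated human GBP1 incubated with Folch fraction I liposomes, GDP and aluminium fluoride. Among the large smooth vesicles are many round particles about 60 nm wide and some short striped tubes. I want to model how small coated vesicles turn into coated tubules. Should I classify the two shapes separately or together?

Best answer: Hold off on the model, because both shapes probably contain no membrane. Offered Folch, GBP1 tends to hide its farnesyl tails inside soluble polymers. Face-on, these are discs about 59 nm wide with a hub and rim. Side-on, they are stacks with stripes about 8 nm apart. Your smooth vesicles are probably the bare liposomes.

First, stain an activated reaction without lipid. Finding the same objects would show that they need no bilayer. A spin won't settle it, since the polymers sediment by themselves.

Next, remake the sample using brain polar lipid extract. Folch with 25% cholesterol is another option, whereas raising the charge with phosphatidylserine or PI(4,5)P2 doesn't work. Not every lab sees the same pattern, so verify it on your old and new lipids.

To do that, put Alexa Fluor 488 near GBP1's C-terminus and 0.5% rhodamine-PE in the liposomes. Excite at 495 nm, correct for direct acceptor excitation, and see whether activation clearly raises I590/(I590 + I520). Where it does, pick from the roughly 28 nm fringes along vesicle edges. Those are the particles that can describe a coat.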